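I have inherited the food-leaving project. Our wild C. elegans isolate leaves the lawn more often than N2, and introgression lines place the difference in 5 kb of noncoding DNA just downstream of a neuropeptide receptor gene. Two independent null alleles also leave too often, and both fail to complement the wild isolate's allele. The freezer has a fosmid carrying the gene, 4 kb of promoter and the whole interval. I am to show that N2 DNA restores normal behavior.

My first injection should be overlapping fosmids reaching roughly 25–40 kb beyond each end of the gene, since they can recombine within the array. The freezer clone looks complete, but mapping only finds where strains differ. An essential enhancer that both strains share could lie far outside the interval. I therefore need a long upstream flank even though our variant is downstream.

I will inject each fosmid at about 10 ng/µL with a fluorescent marker. Alongside, I will inject each clone singly, a compact gene fragment, and the marker alone, which can itself shift behavior. Each mixture gets at least three independent lines, assayed at least three times each.

If only the combination rescues, I will trim each end and test a version with the receptor disrupted, because neighboring genes come along too. If nothing rescues, I will go wider or add complex genomic carrier DNA before doubting the gene. Those flank lengths rest on one locus, so trimming will tell me what ours needs.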